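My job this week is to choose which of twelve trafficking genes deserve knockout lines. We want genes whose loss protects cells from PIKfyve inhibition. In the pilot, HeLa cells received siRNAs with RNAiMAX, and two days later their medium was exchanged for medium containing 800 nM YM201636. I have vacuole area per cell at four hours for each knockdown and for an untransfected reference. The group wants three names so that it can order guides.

A quick ranking could reward the dishes that lost the most drug. YM201636 can come out of solution on meeting transfection reagent, some of which survives one exchange. Our reference had no reagent, so any knockdown might look protective beside it. Finding vacuoles everywhere would not reassure me, because 100 nM, an eighth of our dose, already produces mild ones.

I need a rerun before naming genes:

1. I will warm at least 8 mL of complete medium per 35 mm dish and prepare the drug in a clean portion.
2. I will rinse all dishes at least three times with 2 mL of drug-free complete medium, keeping the cells wet, then dose and start the clock.
3. I will inspect for crystals against a transfected vehicle dish, both after dosing and before imaging.
4. I will confirm that mock-transfected cells vacuolate as strongly as untransfected ones.

The size of the loss is unmeasured, so a failed check means more rinses. Once both checks pass, I can rank the genes against a non-targeting siRNA.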